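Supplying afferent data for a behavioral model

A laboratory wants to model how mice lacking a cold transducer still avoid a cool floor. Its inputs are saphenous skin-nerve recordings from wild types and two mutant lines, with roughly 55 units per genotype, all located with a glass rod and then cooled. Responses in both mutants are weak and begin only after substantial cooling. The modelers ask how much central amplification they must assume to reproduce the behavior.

Add a separate ice search in all three genotypes before fitting any amplification. A class absent from n units can still form about 3/n of the population, here roughly 5%. A few strongly firing fibers could therefore supply input that the model would wrongly credit to the spinal cord or brain. Such fibers can be missed even if they have ordinary von Frey thresholds and conduction velocities, simply because they are scarce.

1. Keep the bath at 33–35°C, with flow increased for quick rewarming. Holding at 30–32°C may conceal fibers whose thresholds lie there.
2. Divide filaments until each carries C-fiber activity and one to five mechanical fields. Use these to set a gain that reveals small spikes.
3. Move a 1 cm³ ice cube slowly just above the corium, avoiding contact. Listen for immediate, brisk discharge that ends soon after withdrawal.
4. Ring the spot, verify a single unit, allow rewarming, and cool to about 7°C over 60 seconds.
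5. Probe the field, because ice locates nociceptors as well as pure thermoreceptors.
6. Record every filament, including negative and multi-unit ones. Incidence is positive filaments divided by filaments tested. Allow at least 100 per mutant line, since only a few may be positive.

Compare spike count, peak rate, threshold and static fraction, meaning near-plateau spikes divided by total spikes. Take the plateau window from the temperature trace.

Give the model responder percentages from the rod sample alone, because ice favors strong responders. Plot the two samples separately before any pooling, and test both from the same baseline, collecting new rod units if necessary. Treat a class as depleted only after comparable effort across genotypes. Such small counts are only suggestive, so confirm channel dependence pharmacologically and fit the model with and without the sparse class.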